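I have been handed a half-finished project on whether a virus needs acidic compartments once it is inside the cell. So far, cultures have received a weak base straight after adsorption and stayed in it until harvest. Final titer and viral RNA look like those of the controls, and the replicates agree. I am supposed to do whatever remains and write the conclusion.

What bothers me is that every sample shares one schedule. A drug can leave yield normal when present throughout, yet sharply cut titer, RNA and capsids when first added during exponential growth. Perhaps cells compensate over time, or perhaps a sudden pH shift does its own damage. Neither is established, and the evidence for this reversal is narrow, but more replicates cannot exclude it. I have to vary the start time.

First I need a synchronized, single-cycle growth curve to locate the rise in RNA and titer. Then I will start the same dose in separate cultures just after adsorption, before the rise, halfway up, at its end and on the plateau. Sensitivity can disappear within a sixth of the cycle, so I will space additions more tightly than that around the rise. Controls get matching medium changes, and everything is harvested together.

For each start, I will calculate log10(treated/control) for titer and RNA. A sample taken at addition will tell me whether accumulation stopped or existing material was lost. Entry gets its own test, with cold binding, brief warming in drug and washout, since slow entry could cause a lag that later recovers.

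If a sensitive time appears, I will examine empty and full capsids on gradients, maturation cleavage on gels and replication sites by double-stranded RNA staining. Before blaming assembly, I must check viral protein synthesis and compare with a replication inhibitor. Poor translation also removes labeled capsids, and failed assembly may itself lower RNA.

I will also measure vesicle pH under both schedules, since reacidification only during long exposure would support compensation, and repeat the additions with bafilomycin.

I can call acidification dispensable only if timed additions also do nothing despite verified neutralization. Today I can write only that continuous treatment left final yield unchanged.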